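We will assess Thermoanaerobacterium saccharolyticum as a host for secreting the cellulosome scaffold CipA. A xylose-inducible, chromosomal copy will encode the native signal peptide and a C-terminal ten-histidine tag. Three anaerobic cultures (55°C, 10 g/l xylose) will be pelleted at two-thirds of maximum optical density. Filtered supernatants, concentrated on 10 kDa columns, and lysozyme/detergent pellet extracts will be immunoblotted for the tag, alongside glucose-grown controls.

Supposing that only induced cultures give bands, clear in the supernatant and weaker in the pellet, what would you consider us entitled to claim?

A cell in these cultures is growing at a suitable temperature on a sugar that serves as both food and inducer. At two-thirds of maximum density it should still be active, ahead of the starvation and accumulated stress that encourage autolysis. Newly made CipA carries a signal peptide from another Gram-positive thermophile, which the host's conserved Sec machinery is likely to recognize. Once across the membrane, the protein faces no outer membrane, although its size may slow passage through the wall. A weaker pellet band fits protein in transit.

The main alternative is release from broken cells. Harvest brings cooling and perhaps oxygen, which halt growth but should not rupture many cells during a short spin, and filtration then removes the remaining cells. With comparable culture equivalents loaded, lysis would have to release more than half the CipA to make the supernatant band the stronger one. That is implausible in a growing culture. A few percent lysis would matter only if the supernatant were overrepresented by tens of times, so the loading equivalents should be stated, with a cytoplasmic marker added if they are that unequal.

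Concentrating the supernatant, together with possibly incomplete extraction of the pellet, also means that band intensities cannot directly give a secretion efficiency. This limits quantification while leaving export as the likeliest explanation.

The reasonable claim is that T. saccharolyticum produces tagged CipA on xylose induction and secretes it into the medium using the construct with its native signal peptide, with some remaining cell-associated. The glucose controls support the band's identity, and a band at the expected size would support full-length product, since the tag is C-terminal. Yield, correct signal cleavage, and functional binding to cellulose or dockerins would each need their own measurements.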